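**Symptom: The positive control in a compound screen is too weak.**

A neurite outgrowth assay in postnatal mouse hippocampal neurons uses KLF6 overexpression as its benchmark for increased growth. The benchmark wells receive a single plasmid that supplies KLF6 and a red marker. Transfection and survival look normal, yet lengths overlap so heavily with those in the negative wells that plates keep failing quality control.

**Action:** Check whether the plasmid is KLF6-2A-mCherry. That format works for the related VP16-KLF7 but can leave KLF6 with a minority of its growth-promoting effect, however bright the marker.

Replace it with unmodified KLF6 and an independent reporter plasmid, making the reporter one fifth of the DNA. Give negative wells the same mixture with an inert gene replacing KLF6. Marked cells that lack KLF6 should cost only about a tenth of the signal or less.

The penalty is not established in hippocampal neurons, so compare both formats on one plate before resuming screening.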